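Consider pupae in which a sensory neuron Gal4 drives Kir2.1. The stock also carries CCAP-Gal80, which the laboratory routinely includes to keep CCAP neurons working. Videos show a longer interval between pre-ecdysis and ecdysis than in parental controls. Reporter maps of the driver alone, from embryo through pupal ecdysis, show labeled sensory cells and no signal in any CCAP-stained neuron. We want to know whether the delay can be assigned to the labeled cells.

Hastily blaming weak CCAP-Gal80 would put the delay in the wrong cells. Driven Kir2.1 expression follows free Gal4, which is total Gal4 minus the portion blocked by Gal80. Where a driver outstrips a marker's own Gal80 line, some remains free, and a co-expressed gene's Gal80 may protect better. Here the driver alone shows no activity in CCAP neurons. Their total is effectively zero, so the free portion is too, whichever Gal80 is present. Keep the stock, estimate the delay against parental controls, and assign it to the labeled cells.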